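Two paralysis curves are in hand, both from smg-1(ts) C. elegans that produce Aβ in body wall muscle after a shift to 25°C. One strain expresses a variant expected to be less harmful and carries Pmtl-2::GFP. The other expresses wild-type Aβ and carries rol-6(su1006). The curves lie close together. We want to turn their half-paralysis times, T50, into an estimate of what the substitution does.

Subtracting these times could wrongly dismiss a protective variant. Each T50 reflects the whole strain and the day's conditions, so write, approximately:

T50 = B + V + M.

Here B is the run's baseline, V is the variant's effect, and M is the contribution associated with the marker. Setting V to zero for wild-type Aβ gives:

T50(variant, GFP) − T50(wild type, Roller) = V − [M(Roller) − M(GFP)].

One might guess that rolling hastens paralysis, but Rollers paralyze later than GFP strains with the same construct. The bracket should therefore be positive, and it can cancel real protection.

Its size is unknown. The evidence covers few strains, and copy number or integration site may contribute, so a borrowed correction will not work. Remove the term by running a wild-type Aβ reference with the same marker and smg-1 background alongside the variant:

T50(variant, GFP) − T50(wild type, GFP) ≈ V.

Obtain this difference within each of at least three runs. Because V still includes expression differences, compare whole-lane Aβ immunoblot signals, normalized to loading, about 24 hours after upshift. A real effect should also keep its sign in an independent Roller pair.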